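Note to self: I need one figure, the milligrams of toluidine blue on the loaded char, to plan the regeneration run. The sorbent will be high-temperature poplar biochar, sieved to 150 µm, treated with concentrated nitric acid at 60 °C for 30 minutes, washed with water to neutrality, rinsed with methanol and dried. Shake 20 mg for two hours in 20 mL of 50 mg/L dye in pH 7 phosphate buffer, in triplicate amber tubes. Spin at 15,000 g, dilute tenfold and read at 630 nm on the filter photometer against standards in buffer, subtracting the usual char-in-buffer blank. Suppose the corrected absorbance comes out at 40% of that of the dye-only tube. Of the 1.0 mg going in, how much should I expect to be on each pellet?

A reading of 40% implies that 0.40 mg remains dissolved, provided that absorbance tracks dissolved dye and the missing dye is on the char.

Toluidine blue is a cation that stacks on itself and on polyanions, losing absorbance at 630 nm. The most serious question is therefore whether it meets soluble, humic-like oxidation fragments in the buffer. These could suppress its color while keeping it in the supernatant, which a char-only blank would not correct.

None of the planned controls tests this. The standards contain dye without char products, and the blank contains char products without dye. The two meet only in the sample, where one wavelength cannot distinguish dye that has left the liquid from dye whose spectrum has changed.

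Logic exposes that gap without showing that anything falls into it. It took experiment to find, on evidence that is still limited, that these conditions leave high-temperature poplar char leaching brown material even after both washes. The remaining toluidine blue then absorbs about 35 nm further to the red, probably because it associates with that material. With the band displaced from the filter, 40% of the absorbance probably represents more than 40% of the dye.

The pellet is thus likely to carry less than 0.60 mg, by an amount this assay cannot supply. A full spectrum of the blank-corrected supernatant beside that of the dye-only tube would reveal the displacement. To get the planning figure, measure total dissolved dye in all three supernatants by chromatography, after confirming that the method recovers a 20 mg/L spike from solid-free leachate. Multiply the concentration in mg/L by 0.020 L and subtract the result from the amount in the dye-only tube. Size the regeneration run only then.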